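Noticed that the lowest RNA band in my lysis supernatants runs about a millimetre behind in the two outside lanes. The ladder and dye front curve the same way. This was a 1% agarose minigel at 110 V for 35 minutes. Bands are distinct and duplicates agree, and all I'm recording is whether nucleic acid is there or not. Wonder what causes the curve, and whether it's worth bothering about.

That's ordinary gel smiling, and it isn't worth bothering about for a present-or-absent result. The ladder and dye front curve too, so the shift comes from the run, and your distinct bands and agreeing duplicates are fine to score.

The likeliest cause is uneven heating. The middle of the gel gets warmer than the edges, so nucleic acid moves slightly faster there, which is common in a minigel at 110 V. Slight differences in gel thickness or electric field near the edges can add to it.

If you ever want a straighter gel for a figure, try these in order:

1. Run at about 80 V for 50 minutes in fresh buffer, which reduces heating. If the curve flattens, you've found the cause.
2. Cast and run on a level surface, with 3 to 5 mm of buffer over the gel, to keep the current even.
3. Leave the outside lanes empty, which avoids the worst of any remaining edge effect.

For your purpose, the more useful precaution is to stop while the leading dye is still well inside the gel, since small RNA can run off or stain faintly near the bottom and look like a negative. Otherwise, keep your current settings.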